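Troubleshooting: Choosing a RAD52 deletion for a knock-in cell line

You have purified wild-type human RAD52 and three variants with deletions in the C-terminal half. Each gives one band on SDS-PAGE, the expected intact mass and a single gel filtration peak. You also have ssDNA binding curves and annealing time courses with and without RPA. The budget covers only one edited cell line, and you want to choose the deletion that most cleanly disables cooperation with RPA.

Establish which ring forms you assayed before ranking the deletions. RAD52 can form open and closed rings that match by SDS-PAGE, intact mass and circular dichroism, and gel filtration does not reliably separate them. Closed rings can bind ssDNA roughly tenfold more weakly and lack RPA stimulation. C-terminal deletions can enrich them, so your worst performer may have normal open rings. Results differ between labs, with some preparations entirely closed, and few deletions have been tested. Check all four proteins.

1. Run each on Resource S or a similar high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. Open rings elute first.
2. Identify the peaks by electron microscopy class averages, since deletions alter charge. Mass photometry cannot distinguish the forms.
3. If both occur, fit two Gaussians with heights A and widths σ. Report the open fraction, f = A₁σ₁/(A₁σ₁ + A₂σ₂), as a separate phenotype.
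4. To separate them, hold the salt where the first peak elutes, about 0.28 M for untagged wild type, for five column volumes, then resume. Gel-filter each pool separately, and rerun stored pools to check stability.
5. Repeat the binding comparison, open against open, at equal ring concentrations. Count ten subunits per open ring, or eleven if comparing closed pools. These concentrations are nominal because dilute rings can dissociate.
6. Measure annealing in magnesium-containing buffer with and without RPA. Use strands near 70 nucleotides, since 40-mers show no stimulation. Start with about 0.3 nM strands and RPA, and titrate from below one ring per strand, because excess RAD52 inhibits.

Favor a deletion whose open rings anneal normally alone but still respond defectively to RPA, and test its RPA binding directly. A defect that vanishes after separation points to control of ring opening. Closed rings may be an overexpression artifact, so a shifted ratio alone is weak grounds for making the cell line.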